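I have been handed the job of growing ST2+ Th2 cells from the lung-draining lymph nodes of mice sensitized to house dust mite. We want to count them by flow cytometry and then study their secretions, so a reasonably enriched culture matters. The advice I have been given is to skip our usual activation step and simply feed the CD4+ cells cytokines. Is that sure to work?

First, what does activation risk? In cells from C57BL/6 mice after a first Heligmosomoides polygyrus infection, standard anti-CD3/CD28 polarization leaves ST2+ Th2 cells both rarer and fewer, and IL-33 barely rescues them. For those cells my answer is yes: IL-2 and IL-33 work without the antibodies or IL-4. Mine are primed by an allergen, so I cannot promise the same.

I will split cells from at least three mice three ways. One portion gets human IL-2 at 100 U/mL, another also gets IL-33 at 25 ng/mL, and the last gets both plus our activation step. I must refresh medium and cytokines in all of them. After five days I will record live GATA3+ST2+FOXP3− cells as a percentage and a total. A drop would reveal inhibition without telling me why it occurs.

Should nothing outperform IL-2 alone, I will troubleshoot sensitization, the IL-33 stock and the ST2 stain before judging. Otherwise, activation can stay if both measures hold up. Because I need enrichment as well as yield, a fall in either means I leave it out.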